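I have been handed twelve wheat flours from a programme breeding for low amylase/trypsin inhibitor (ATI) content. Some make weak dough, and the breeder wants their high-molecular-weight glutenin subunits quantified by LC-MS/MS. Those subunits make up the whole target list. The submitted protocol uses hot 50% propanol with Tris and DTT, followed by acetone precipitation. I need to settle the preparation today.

The programme's name makes me pause over the solvent. When ATIs themselves are measured, this workflow can give lower totals than mild ammonium bicarbonate, particularly through poor recovery of 0.19, 0.53 and the amylase/subtilisin inhibitor WASI. A good bulk yield conceals that because they contribute so little protein. Reports are mixed, so for an ATI request I would compare both preparations on replicate flours.

Here, however, every target is a glutenin. These subunits sit in disulfide-linked polymers, which heat, aqueous propanol and DTT bring into solution. Plain bicarbonate would leave most of them behind. Losing some inhibitor has no bearing on glutenin measured per gram of flour.

I will follow the submitted protocol, keeping temperature, timing and precipitation identical for all twelve flours. I will redissolve the pellets fully, reduce, alkylate and digest, then quantify subunit-specific peptides against labelled standards. Replicate extractions will show precision, and re-extracting a few residues will show whether glutenin remains. The breeder will get each subunit in mg/g flour.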